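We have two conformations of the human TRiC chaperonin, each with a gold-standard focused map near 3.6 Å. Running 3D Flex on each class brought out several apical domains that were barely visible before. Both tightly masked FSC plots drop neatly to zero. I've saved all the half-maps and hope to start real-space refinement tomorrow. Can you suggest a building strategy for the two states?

First, calculate the FSC without any mask for each state, using unfiltered half-maps, and read it through to Nyquist beside the matching focused refinement's curve. Look for a high-resolution bump, plateau or upturn that the focused data lack. The deformation model is common to both halves and may correlate their background noise, which your tight masks would exclude from view.

Decide separately for each state, because one may pass while the other fails. Where the tail stays near zero and density improves, refine into the flexible map to its local resolution, although bias is still possible.

Where the tail is abnormal, mark its onset and trust nothing that fine or finer. Reserve that map for apical domains resolved at distinctly coarser resolution. Filter it to their local resolution or slightly coarser, dock known domains with distance restraints, and skip side-chain interpretation. Run the final refinement of all sixteen subunits against the focused map, retaining reference restraints.

Check the helix fits and the model-map FSC against the focused map. Report masked and unmasked curves, and identify the map behind each domain.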